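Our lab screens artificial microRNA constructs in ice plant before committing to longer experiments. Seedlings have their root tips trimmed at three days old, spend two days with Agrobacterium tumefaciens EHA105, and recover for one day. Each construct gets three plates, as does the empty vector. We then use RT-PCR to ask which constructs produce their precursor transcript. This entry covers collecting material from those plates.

The strain is the detail that decides the harvest. EHA105 gives expression mainly in the cotyledons of these seedlings, with no detectable GUS staining in roots, although the root is what we cut.

1. Keep trimming root tips, because wounding increases the number of seedlings that express.
2. Stain whole seedlings from a parallel infection with intron-containing GUS. Bacteria cannot splice it, so colour locates plant expression. The published evidence is thin, so repeat this whenever the plant, strain or delivery method changes.
3. Collect only cotyledons after recovery, then blot and freeze them immediately. Roots could make us reject good constructs, and whole seedlings probably dilute the precursor.
4. Pool n = target mass / mass per cotyledon pair, staying below column capacity. Pooling evens out delivery, since only about three quarters of seedlings contribute expressing cotyledons.
5. Include plant reference, no-RT and plasmid controls to expose bad cDNA, DNA carryover and failed PCR. When only the reference amplifies from a sample, consult the stained batch before discarding its construct.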